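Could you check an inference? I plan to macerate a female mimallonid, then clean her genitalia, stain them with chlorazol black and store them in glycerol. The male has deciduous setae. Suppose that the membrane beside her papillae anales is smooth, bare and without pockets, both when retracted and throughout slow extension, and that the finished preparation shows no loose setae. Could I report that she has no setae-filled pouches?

You would be reporting an absence in a processed sample, and processing can remove lightly held things, much as a separation column pulls weakly bound proteins apart until they seem never to have been partners. In mimallonids, extension can push apparently male-derived setae out of pouches, leaving a full pouch looking nearly empty.

That requires a pouch or some lodged material at the outset. Your female would show neither, before or during the very movement that could dislodge it, so her bare membrane could not be blamed on extension or later cleaning.

So yes, report that this specimen has no such pouches, which is a statement about her anatomy and leaves her mating history open. Carry on with routine cleaning and light staining, take your usual anatomical photographs, and store her in glycerol.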